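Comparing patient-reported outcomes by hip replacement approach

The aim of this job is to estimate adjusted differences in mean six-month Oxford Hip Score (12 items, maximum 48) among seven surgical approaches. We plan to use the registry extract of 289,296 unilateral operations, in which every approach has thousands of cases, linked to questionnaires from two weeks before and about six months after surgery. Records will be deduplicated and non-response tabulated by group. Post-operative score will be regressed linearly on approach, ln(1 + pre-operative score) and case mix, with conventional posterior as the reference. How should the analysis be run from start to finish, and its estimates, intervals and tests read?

I start with what the score responds to: reported pain and function, capped at 48. Many patients will approach that cap, skewing the residuals. Could that manufacture significance? It might in small groups, but with thousands per approach the coefficients will be very nearly normal, and robust standard errors handle unequal variance. The ceiling hides differences among excellent outcomes, yet the mean score remains a valid target.

If approach did nothing, I could still see small gaps from patient selection, surgeon differences or selective response. These could plausibly produce fractions of a point, but hardly several points after baseline adjustment.

So I would proceed as planned: deduplicate, link and score the questionnaires, tabulate non-response, then fit approach, ln(1 + baseline) and case mix, checking residuals against baseline. I would use robust errors clustered by surgeon where available, and weight for response as a sensitivity check if rates differ. I would report an overall approach test and six differences from conventional posterior with 95% intervals. Each is an adjusted mean difference in Oxford points among responders, and the intervals and tests can be read normally. Tiny differences will reach significance, so I would judge these associations against a clinically important difference of roughly 3 to 5 points.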